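A stimulus too gentle to cross a threshold can make a capable system look incapable. Physiologists encounter this in rat lymph vessels, whose contractions slow when fluid is driven through them. A modest pressure difference usually works in short segments but seldom in healthy long ones, probably because their greater resistance leaves too little flow along the wall. A difference of degree comes to look like a missing ability.

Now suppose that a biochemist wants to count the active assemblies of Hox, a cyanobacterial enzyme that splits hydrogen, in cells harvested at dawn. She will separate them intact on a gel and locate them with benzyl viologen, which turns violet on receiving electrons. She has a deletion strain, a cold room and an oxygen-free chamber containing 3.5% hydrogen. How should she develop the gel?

She too must choose one stimulus for several responders, and any that need more will go unrecorded. Hydrogen is her driving pressure, and the more demanding assemblies are her long vessels, though the resemblance is one of pattern only. Chamber gas dissolves to about 30 micromolar, some thirtyfold below pure hydrogen, and can leave even a major assembly invisible. The evidence comes from one enzyme, and the mechanism is unsettled.

For a full count, she should seal the gel in oxygen-free buffer with 1 millimolar dye, flush the vessel with 100% hydrogen at a safely vented station, and keep it so until bands stop appearing. Those absent from the deletion strain make up her inventory. Chamber gas should serve only for a matched duplicate, to identify the forms needing more hydrogen.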